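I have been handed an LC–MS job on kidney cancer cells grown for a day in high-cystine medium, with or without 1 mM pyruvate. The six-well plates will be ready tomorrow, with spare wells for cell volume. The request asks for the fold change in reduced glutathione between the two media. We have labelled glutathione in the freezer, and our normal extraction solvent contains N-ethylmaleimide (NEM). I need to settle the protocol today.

The usual approach is to cap thiols with NEM during extraction, and its flaw is that capping can drain reversibly bound forms into the measured pool. That matters when comparing free cysteine across pyruvate levels. Pyruvate holds cysteine in a thiazolidine, NEM pulls it out again, and a real decrease can disappear. For that question I would omit NEM and measure cysteine's stable triose phosphate conjugates.

This request, though, is for glutathione. Forming that ring takes both the thiol and the free amino group of cysteine, and in glutathione that amino group is tied up in a peptide bond. There is no equivalent reservoir to release. NEM is appropriate, and it will protect the thiol from oxidation during handling, so I will proceed normally.

1. I will measure total cell volume in the spare wells for each medium, since growth may differ.
2. I will prepare cold 80% methanol with 0.5 mM fresh NEM and 2 mM ammonium formate, pH 7, and cap the labelled glutathione standard in some of it.
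3. With the plates on ice, I will wash twice with ice-cold saline and scrape each well into 500 µL of solvent.
4. I will centrifuge at 17,000 × g for five minutes at 4°C and vacuum-dry 350 µL of supernatant.
5. I will reconstitute in 40 µL of 80% methanol per µL of cell volume, vortex, spin again and add equal standard to every vial.
6. I will run HILIC in randomised order, confirming the glutathione–NEM peak against the standard and checking that little uncapped glutathione remains.
7. I will divide each peak area by the standard's area, then divide the mean ratio with pyruvate by the mean without it.

I can report that number directly as the fold change in reduced glutathione, with the spread across replicate cultures.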